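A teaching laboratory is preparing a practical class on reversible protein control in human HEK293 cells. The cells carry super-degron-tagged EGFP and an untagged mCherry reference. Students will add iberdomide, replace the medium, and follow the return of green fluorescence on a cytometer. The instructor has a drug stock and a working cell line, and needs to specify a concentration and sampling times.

Recovery of this reporter depends on the dose given before washout. In mouse cells, 0.1–1 μM produces a rise at 3 h that reverses by 6 h despite a second wash. About 10 nM depletes nearly as quickly, yet permits roughly 70% recovery by 3 h that persists at 24 h. Generous dosing with one early reading can therefore give a false impression of reversibility.

Human cells can be 10–100 times more sensitive, so their recovery must be checked separately. Treat for 6 h with a series extending lower, such as 0.03, 0.1, 0.3, 1, 3 and 10 nM. Rinse and refeed without drug at every dose, including identically washed vehicle controls and keeping parallel wells in drug. Sample before dosing and 0, 3, 6 and 24 h after washout.

Using geometric means of mCherry-positive cells, express (EGFP − background)/mCherry relative to vehicle. Give the class the smallest adequately depleting concentration whose 6 h and 24 h readings remain near or above the 3 h reading.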